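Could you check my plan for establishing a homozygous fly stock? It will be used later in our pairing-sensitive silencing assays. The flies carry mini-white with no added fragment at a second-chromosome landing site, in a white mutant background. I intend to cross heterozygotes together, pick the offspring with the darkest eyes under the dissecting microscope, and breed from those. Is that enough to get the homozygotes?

Yes, sorting by eye color is the right approach for this cross.

The size of the difference between one and two copies matters when you score a fragment for pairing-sensitive silencing. At some Drosophila landing sites, mini-white alone gives homozygotes several times to roughly ten times the pigment of heterozygotes, so an assumed doubling can conceal a fragment's repression. That assay calls for dividing the test line's heterozygote/homozygote ratio by the same-site empty reporter's.

Your cross segregates only the empty reporter, and you only need to know which class is darker. Homozygotes are darker whether pigment doubles or rises much further. A larger rise just makes them easier to pick.

1. Cross heterozygous virgin females to heterozygous males. Remove the parents before their offspring emerge, so that the generations stay separate.

2. Collect the offspring frequently, keeping the females virgin and the sexes apart. Group them by day of emergence, because eye color deepens with age.

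3. Compare flies of the same age and sex under the same lighting. If the genotypes survive equally well, expect about a quarter with white eyes, half with lighter colored eyes, and a quarter with darker eyes.

4. Keep the darkest class. The white-eyed flies have no reporter, and the intermediate class has one copy. Leave out any individual you cannot place confidently.

5. Mate dark virgin females to dark males in several separate vials, so that one sorting error cannot affect the whole stock.

6. Look over the progeny as you would for any new stock, and retain vials that give uniformly dark eyes within each age and sex.

You need no extracts or normalized scores to do this. Set up the cross as you planned and breed from the dark-eyed flies.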